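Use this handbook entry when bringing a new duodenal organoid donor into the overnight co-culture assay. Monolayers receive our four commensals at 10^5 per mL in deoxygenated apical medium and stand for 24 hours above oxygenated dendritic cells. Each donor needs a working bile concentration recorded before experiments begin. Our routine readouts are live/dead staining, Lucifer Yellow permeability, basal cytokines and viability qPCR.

Live bacteria and bile share a static, hypoxic chamber in this assay. Either alone can ruin the monolayer while the mixture preserves it, so separate tolerance tests can reject a usable dose.

1. Assemble the whole culture for the pilot, because tolerance depends on oxygen and bacteria.
2. Prepare inoculated and sterile wells at 0, 2, 4 and 8 mM bile salts (4:1 with phosphatidylcholine). Include sterile aerobic wells at 0 and 4 mM to distinguish oxygen effects.
3. Collect all four readouts, because dead monolayers can appear confluent.
4. Pass or fail only the wells containing both bile and bacteria, since these represent the assay. Use hypoxic wells lacking both as the reference, with margins from replicate spread.
5. Confirm inoculation wherever damage appears, because missing bacteria can make a good dose look toxic.
6. Record the passing dose closest to the fasting level of 4 mM. Never lower it untested, as overgrowth may follow.

This protection has not been widely verified, so repeat the procedure whenever the donor or consortium changes.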